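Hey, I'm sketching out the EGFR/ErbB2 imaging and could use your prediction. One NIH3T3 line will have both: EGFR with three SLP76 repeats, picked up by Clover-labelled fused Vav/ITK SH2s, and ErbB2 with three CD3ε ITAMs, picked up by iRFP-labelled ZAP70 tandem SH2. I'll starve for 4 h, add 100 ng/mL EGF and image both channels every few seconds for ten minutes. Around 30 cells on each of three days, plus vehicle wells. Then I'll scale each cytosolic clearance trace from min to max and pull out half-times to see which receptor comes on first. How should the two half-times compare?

Picture the receptors as EGF arrives. After four hours of starvation, EGFR is mostly idle at the surface, and at 100 ng/mL it binds ligand, pairs up and phosphorylates its tail within seconds to tens of seconds. ErbB2 cannot bind EGF, so it waits for an occupied EGFR, competing with EGFR homodimers for partners. Its phosphorylation should build more gradually. Internalisation starts over the following minutes, but reporters bound to endosomes still stay out of the cytosol.

Could the reporters create that gap? Each needs its tag phosphorylated and must then diffuse and bind, and scaling removes amplitude differences but not kinetic ones. Diffusion and SH2 binding take roughly seconds, though, and ZAP70's reporter binds its ITAMs avidly, so they are unlikely to explain a lag of tens of seconds. Expression matters too, since abundant receptor can exhaust its reporter early and shorten the half-time. That should affect the size of the gap more than its direction, unless expression is very lopsided.

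I expect EGFR to have the shorter half-time, roughly 15 to 40 seconds, with ErbB2 trailing by tens of seconds to a minute or so. If the gap is only a few seconds, swap the tags before attributing it to the receptors.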